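This method is for loading a poorly soluble drug from solvent onto croscarmellose when the powder also needs microcrystalline cellulose (MCC) for flow. For ezetimibe granules containing surfactant, drying everything together halves early release compared with adding MCC after drying. Release is slower even than from a plain dry blend, and extra surfactant does not help. High solubility and low crystallinity do not guarantee fast release: with enough surfactant, both routes raise ezetimibe's solubility similarly and leave it mostly amorphous.

In this formulation, drying with MCC probably embeds the drug in a cellulose matrix that it leaves slowly. Slightly higher drug crystallinity may contribute. Alternatively, coarse granules with a smaller share of croscarmellose may simply break up more slowly.

For uncompressed ezetimibe formulations of this kind, add MCC last. Per 100 mg of drug, dissolve the drug and 75 mg of the surfactant polyoxyl 40 hydrogenated castor oil in 500 μL of ethanol. Mix the solution with 250 mg of croscarmellose, dry at 40 °C for 24 hours, and sieve to 0.297–0.850 mm. Then blend in 1000 mg of dry MCC, as half that amount leaves flow poor.

Expect about 1.6 times the early release of a dry blend in pH 4.5 buffer containing surfactant. In rats, adding MCC last raises peak concentration by about half over drying everything together, but adds little to total exposure.

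Results differ between labs, and drying with MCC suits some formulations. Cannabidiol dried from ethanol onto about 35 parts MCC plus silica, without surfactant or croscarmellose, releases roughly twice as fast as its dry blend, and keeps an advantage in tablets. The reason for this difference is unknown.

Check your own ranking by comparing dissolution at 10 and 45 minutes, in triplicate, for MCC added last, the same composition dried together and sieved to the same fraction, and a dry blend. One way to test ezetimibe is to use the equivalent of 10 mg of drug in 500 mL of 0.05 M acetate buffer at pH 4.5 with 0.45% sodium lauryl sulfate, at 37 °C with paddles at 50 rpm.

Adding MCC last costs little, so start there with other drugs, other superdisintegrants or tablets too, and run the comparison before reworking an established process. By default, load the superdisintegrant alone and add MCC after drying, switching only if a simpler preparation releases at least as fast.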